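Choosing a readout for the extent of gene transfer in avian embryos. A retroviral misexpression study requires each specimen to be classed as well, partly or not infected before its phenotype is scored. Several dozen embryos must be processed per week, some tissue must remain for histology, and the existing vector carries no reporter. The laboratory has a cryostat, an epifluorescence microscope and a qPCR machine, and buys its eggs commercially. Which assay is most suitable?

Immunofluorescence for the vector's envelope subgroup on a sampled series of cryosections is the most suitable assay. It needs no reporter, shows whether the target tissue itself is infected and leaves adjacent sections for histology. The customary Gag stain (AMV-3C2 or p27) can misclassify specimens, because even specific-pathogen-free embryos can make endogenous Gag in patches, and negative flockmates cannot exclude this. The endogenous loci are subgroup E, so envelope distinguishes vectors of subgroups A to D.

1. Photograph each specimen, fix in 4% paraformaldehyde for two hours to overnight according to size, and cryoprotect in 30% sucrose. Embedding several per block in recorded positions makes the weekly numbers manageable.

2. Cut at 12 µm and stain about every tenth section through the target with the matching chicken antiserum overnight at 4°C, starting at 1:5000 for anti-A, followed by fluorescent anti-chicken IgY.

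3. Classify blind to phenotype, using cutoffs set in advance, for example over 70% of the target area for well infected, under 5% for not infected and anything between for partly infected.

4. Include a known positive, a secondary-only control and uninjected embryos from each egg batch. The antiserum's performance is not assured, so titrate it on these first. Commercial flocks can resist some envelope subgroups, so test the supply and switch lines if necessary.

Without a suitable antiserum, use in situ hybridisation for the subgroup-specific regions of the envelope sequence, gp85. An insert probe also works, and is worth running on a subset to confirm expression. qPCR is faster when average viral load is enough, but it consumes tissue, cannot distinguish patchy from uniformly weak infection and needs vector-specific primers to avoid endogenous proviruses.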